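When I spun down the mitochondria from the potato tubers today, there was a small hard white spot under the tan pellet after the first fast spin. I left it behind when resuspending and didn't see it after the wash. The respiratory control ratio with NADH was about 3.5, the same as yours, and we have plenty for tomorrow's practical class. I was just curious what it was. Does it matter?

That was almost certainly starch, and it doesn't matter. Potato tubers are full of starch grains, which are much denser than mitochondria. Most come down in the first slow spin, but a few small ones carry over and pack into a hard white spot beneath the mitochondria in the fast spin.

Leaving it behind was exactly right, and explains why it was gone after the wash. A respiratory control ratio of 3.5 with NADH shows that the preparation is well coupled. If you see the spot again and want to check, a drop of iodine solution will turn it blue-black.

For tomorrow, keep the mitochondria concentrated and on ice in the cold room or fridge, without letting them freeze. Do a quick run with freshly made NADH before the class, since coupling can slip a little overnight.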